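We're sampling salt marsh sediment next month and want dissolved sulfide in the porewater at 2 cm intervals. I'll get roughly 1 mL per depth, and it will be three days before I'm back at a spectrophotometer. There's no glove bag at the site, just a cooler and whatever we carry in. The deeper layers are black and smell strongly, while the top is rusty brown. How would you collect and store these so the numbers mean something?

I'd extract the porewater with Rhizon samplers and fix it in zinc acetate on the spot. Zinc sulfide will comfortably keep for three days, and you won't need a glove bag.

Beforehand, drill core liners at 2 cm intervals and tape over the holes. Put 0.5 mL of 5% (w/v) zinc acetate in labeled 2 mL O-ring screw-cap tubes and weigh them. Reweighing afterward gives each sample's volume without field pipetting.

Take a wide core, ideally 8 to 10 cm across, with a sharp edge to cut roots, and record any compaction. Keep it upright, capped and shaded, remove overlying water, and sample promptly. Insert prewetted Rhizons through the tape and draw gently with small syringes. Discard the first 0.2 mL or so and the air through a three-way stopcock, then collect without bubbles. Immediately expel each sample beneath the zinc solution, cap and shake. Store cold and dark, and don't acidify. If Rhizons clog, diffusion peepers are a good alternative, but need deoxygenating and two to three weeks in place. Avoid slicing in air or adding zinc to whole mud, since you would lose sulfide or count solid iron sulfide.

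Bring field blanks and zinc-fixed standards through the same storage, and take three cores if possible, noting tide and vegetation.

Back in the lab, use the Cline methylene blue method, reading near 670 nm after 30 minutes in the dark against standardized sulfide in the same matrix. Vortex thoroughly before subsampling and never filter, because the sulfide is now in the precipitate. The deep samples may be millimolar, so try 1:50 and 1:200 dilutions in zinc acetate before adding reagent, aiming below about 40 µM for the low-range recipe. Too much sulfide suppresses the color, and diluting afterward won't rescue it. Run the rusty layers without further dilution, and expect some to be below detection.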